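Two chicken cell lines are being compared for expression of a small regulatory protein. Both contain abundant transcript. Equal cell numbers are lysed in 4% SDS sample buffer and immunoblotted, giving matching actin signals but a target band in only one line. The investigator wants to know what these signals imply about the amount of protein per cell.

Let N be the cell equivalents loaded, P the target per cell, r the fraction recovered, and k the detection efficiency. Within the linear range, the signal is

S = k × N × r × P.

A band is missing when S falls below a threshold T. An empty lane therefore implies only that

P < T / (k × N × r).

Actin checks N but says nothing about the target's r. Assuming r = 1 is unsafe even in 4% SDS, and the smaller r is, the more protein can go unnoticed.

To test r, hold everything else fixed. Divide each culture into equal pellets and lyse them in sample buffer with or without 300 mM NaCl. Sonicate and heat identically, then blot equal cell equivalents together. Since P is shared, a reproducible gain in a knockdown-verified band indicates better recovery. Use the salted buffer thereafter, before attributing anything to synthesis or decay.

No general correction factor follows, because the evidence is qualitative and confined to one protein. Nor does improvement prove r = 1. Titrate salt and re-extract insoluble material to look for remaining losses.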